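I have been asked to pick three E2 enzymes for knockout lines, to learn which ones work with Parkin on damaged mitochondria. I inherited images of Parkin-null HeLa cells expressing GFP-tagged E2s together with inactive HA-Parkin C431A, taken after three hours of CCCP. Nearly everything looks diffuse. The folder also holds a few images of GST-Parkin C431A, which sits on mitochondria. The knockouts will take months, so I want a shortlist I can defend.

Where inactive Parkin ends up depends on whether its tag self-associates. C431A cannot deposit ubiquitin for PINK1 to phosphorylate, so docking sites stay scarce and the HA fusion is recruited poorly. GST is a dimer, and each bound molecule probably brings its partner along. That would explain the GST images. E2 binding is also transient, so ranking these diffuse GFP signals could discard true partners. I need multivalency on both proteins.

First I will check the bait. I will compare wild type and C431A, each with HA and with the oligomeric Ash tag, after three hours of CCCP or vehicle. I will add Ash-Parkin C431A/A320R, which should lose recruitment because it binds phospho-ubiquitin poorly. I will score over 100 cells per condition in each of three experiments, and check Parkin phosphorylation on a Phos-tag gel.

Next I will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. The mutation blocks ubiquitin transfer, while the many contacts hold partners in foci. Each E2 keeps its catalytic cysteine, because loaded ubiquitin stabilizes binding, but loses any transmembrane anchor, which could distort organelles.

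I will image before and after depolarization, since some fusions are nuclear or punctate from the start. For each cell, I will divide the green intensity overlapping a mitochondrial marker by total green intensity. Azami-Green alone and binding-defective UBE2L3 F63R will be my specificity controls.

Foci only show binding. I will therefore verify that each hit loads ubiquitin, then test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. The shortlist will come from E2s that are both recruited and productive.

The tag effect rests on overexpression in one cell line, so I need those bait controls in our own cells, and I will claim nothing about normal kinetics or mitophagy.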